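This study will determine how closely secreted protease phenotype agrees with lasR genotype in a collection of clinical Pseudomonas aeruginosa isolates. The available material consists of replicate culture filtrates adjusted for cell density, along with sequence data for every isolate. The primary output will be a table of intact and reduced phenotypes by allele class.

Phenotypes will be assigned from skim milk clearing and Elastin-Congo Red digestion, with cutoffs placed between proficient and deficient controls while genotypes are masked. Isolates low in both will count as reduced, and those retaining both as intact. Discordant isolates will be retested and, if unchanged, reported by substrate. Hide powder azure will not determine or override any assignment, because it can conceal protease loss in clinical lasR mutants despite satisfactory reference controls. As error rates are unknown, we will verify both chosen assays on clinical parent and mutant pairs.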